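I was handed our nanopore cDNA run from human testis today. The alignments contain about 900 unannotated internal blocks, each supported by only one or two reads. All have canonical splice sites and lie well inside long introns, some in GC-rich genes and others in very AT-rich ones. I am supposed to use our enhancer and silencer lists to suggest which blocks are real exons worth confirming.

That spread in base composition means background motif levels will vary between genes. Counting only inside blocks would partly rank their neighborhoods, whereas real exons tend to stand apart from theirs.

For each list, I'll measure fractional motif coverage on the sense strand: De for the block minus three bases per end, and Di for two pooled 100-base flanks, excluding the 20 bases just upstream and 6 just downstream. My score is (De − Di) / max(De, Di), or zero without any matches. I want enhancers positive and, especially, silencers negative.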